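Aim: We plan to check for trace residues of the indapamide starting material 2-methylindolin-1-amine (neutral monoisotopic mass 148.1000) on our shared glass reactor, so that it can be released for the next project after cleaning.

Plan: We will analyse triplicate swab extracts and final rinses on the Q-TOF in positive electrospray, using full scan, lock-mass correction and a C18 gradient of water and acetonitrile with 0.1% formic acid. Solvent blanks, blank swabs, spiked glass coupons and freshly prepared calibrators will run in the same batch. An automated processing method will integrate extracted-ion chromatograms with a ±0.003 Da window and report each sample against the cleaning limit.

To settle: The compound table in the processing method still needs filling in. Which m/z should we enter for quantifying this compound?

Our compound is C9H12N2, so adding a proton gives m/z 149.1073. That would be the routine entry, but the amino group here is attached to the ring nitrogen, making it an electron-rich hydrazine. Such compounds oxidize readily, and a positive electrospray emitter is an oxidizing environment. We could therefore see the radical cation at 148.0995 or a diazenium ion at 147.0917. The weak bond between the nitrogens could also break in the source, giving 132.0808 by ammonia loss or 133.0886 by loss of an amino radical.

A window of 0.003 Da either side of 149.1073 would miss all of these. If the protonated molecule carries only a small or variable share of the signal, we risk poor sensitivity in a test where an absent peak is taken to mean a clean reactor.

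The other likely problems are covered. Lock-mass correction should keep drift well inside our window, which is about 20 ppm either way. Solvent blanks and blank swabs will reveal background, and spiked coupons will reveal poor recovery from glass. Fresh calibrators limit degradation in storage, although they cannot prevent reactions in the source. They would expose a badly chosen mass through a weak response, but the automated method would not find the right one for us.

We should not simply substitute a predicted oxidation product or fragment either. Formic acid favours protonation, and the balance depends on our source conditions. The ion at 132.0808 can also come from indapamide itself, so using it would depend on chromatographic separation. We can be sure of the calculated masses, but not of which ion will dominate.

We will therefore fill in the table only after injecting one fresh standard with our actual gradient and source settings and reading the full spectrum across its peak. We will enter the calculated mass of the strongest reproducible ion belonging to the compound, using 149.1073 only if that spectrum supports it. Before accepting any negative result, we will confirm that this ion gives a quantifiable peak from a coupon spiked at the cleaning limit.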